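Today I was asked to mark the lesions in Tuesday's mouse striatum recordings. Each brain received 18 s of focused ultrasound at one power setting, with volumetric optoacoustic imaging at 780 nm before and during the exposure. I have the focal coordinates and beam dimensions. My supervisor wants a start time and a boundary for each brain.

Above all, I must find where the rise reverses before switch-off. Coagulation probably shades the core through scattering, so ranking voxels by gain could favor surviving tissue.

I'll average baseline-normalized traces in thin, focus-shaped shells and fit A(1 − exp(−t/τ)) over those 18 s only. My boundary lies in the outermost shell whose clear climb is interrupted, provisionally with R² < 0.95. The central downturn is my likely start time. Since other labs report mixed outcomes, I'll compare these calls with histology before trusting them.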